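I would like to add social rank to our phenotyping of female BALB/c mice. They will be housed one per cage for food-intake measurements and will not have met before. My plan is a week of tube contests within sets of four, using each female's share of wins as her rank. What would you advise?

Check that the order repeats, because luck alone produces unequal win shares. In unfamiliar, singly housed C57BL/6J males, a week of tube-only testing leaves ranks unstable, and they are steadier after resident-intruder encounters. Even there, evidence is sparse and labs disagree. The pattern isn't established for females or BALB/c mice, so let your own data decide.

Rank each set after every round robin, and use orders that persist unchanged through at least four. Otherwise leave rank blank, try having every pair meet in both home cages, and retest.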